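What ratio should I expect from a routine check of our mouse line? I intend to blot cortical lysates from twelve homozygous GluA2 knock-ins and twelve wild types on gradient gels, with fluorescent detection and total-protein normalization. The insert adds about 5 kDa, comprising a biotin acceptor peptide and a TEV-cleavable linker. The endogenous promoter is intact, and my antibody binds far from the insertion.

Best answer: Your prediction has two parts, how much protein there is and how much signal each molecule gives. Whenever one group's target has been modified, the second part can change independently of the first. Adding samples won't help, because they all share the bias.

The direction can't be worked out from first principles, but for this construct it is known. Tagged GluA2 smears, splits into two bands, shifts further than its added mass predicts, and gives less signal. So expect a ratio below one, quite possibly significant, even if your mice have a normal amount of receptor. The reason is unresolved, and neither a distant epitope nor a bigger densitometry box guarantees a fair reading.

Since even a tag this small can imitate reduced expression, measure after removing it. Make lysates without SDS, heat or cysteine-alkylating inhibitors. Incubate half of each with TEV protease and half without, doing this for both genotypes. Pilot the digestion until the tag signal is gone and a single band sits near the wild-type position, and check that the protease leaves the wild-type signal alone.

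Calculate mean knock-in over mean wild-type signal separately for mock and cleaved lanes, with confidence intervals across mice. If the deficit is an artifact, the cleaved ratio should rise to about one, whereas a ratio that stays low suggests real loss. The cleaved figure is the one to report as abundance.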